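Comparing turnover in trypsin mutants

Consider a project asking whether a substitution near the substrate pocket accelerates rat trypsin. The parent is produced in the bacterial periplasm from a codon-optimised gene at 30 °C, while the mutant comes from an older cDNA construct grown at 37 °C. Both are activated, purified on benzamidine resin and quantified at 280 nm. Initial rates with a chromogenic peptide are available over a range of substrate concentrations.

A quick division of Vmax by protein concentration would credit the substitution with any difference caused by production. In a protease that folds with difficulty, synonymous codons and expression temperature can change apparent kcat severalfold. Inhibitor chromatography need not remove this difference, probably because imperfectly folded molecules can still bind. Similar melting temperatures do not exclude it either.

A valid comparison begins with genes that are identical outside the mutated codon, expressed at a single temperature. Select that temperature by purifying the parent from both and comparing specific activities, regardless of yield. Hold the host, induction and purification constant, and prepare each enzyme several times independently.

Where possible, count active sites with a burst titrant. Then report kcat = Vmax/[active sites], together with [active sites]/[total enzyme]. Accept an important effect when it exceeds the variation between preparations and persists after both proteins are remade under a second shared condition.

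These precautions derive from limited observations on one enzyme, which support neither correction factors nor a universally best condition. They matter less for readily folding enzymes that titrate as fully active.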